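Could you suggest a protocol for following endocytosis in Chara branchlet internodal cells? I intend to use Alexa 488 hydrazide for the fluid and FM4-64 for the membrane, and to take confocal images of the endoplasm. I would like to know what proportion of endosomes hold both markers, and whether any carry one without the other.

Load the two dyes together for 45 minutes on ice, then chase for about 40 minutes at room temperature. This puts FM4-64 in over 90% of Alexa-positive endosomes. The tempting alternative, a 10 minute warm pulse with a 20 to 30 minute chase, leaves upwards of 40% without visible FM4-64, even though that dye marks many more structures overall. Such images resemble sorting but cannot demonstrate it.

1. Prepare one solution containing 2 mM Alexa 488 hydrazide and 10 µM FM4-64 in your usual medium, and chill it.
2. Immerse the cells and hold them on ice for the full 45 minutes. You will see no cytoplasmic Alexa puncta at this stage.
3. Wash off the dyes and leave the cells in room-temperature medium for about 40 minutes. Puncta build up steadily during this period.
4. Image both channels in the endoplasm, using fixed settings.
5. For each cell, divide the number of double-labelled puncta by the number of all Alexa-positive puncta. Give any intensity correlation as a separate figure, because it may be modest even when almost every Alexa spot has both dyes.
6. Since you also care about endosomes with just one marker, prepare two more groups alongside, loaded at room temperature for 10 and for 45 minutes. Give all three groups an identical wash, chase and acquisition.
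7. Count Alexa-only and FM4-64-only puncta per cell. The two warm groups reveal the effect of loading time, and the two 45 minute groups reveal that of temperature.

Those extra groups matter because the ice has not been shown to be essential. More time might simply bring faint FM4-64 spots into view. Cold may also alter traffic, so good overlap leaves real sorting possible. Use the cold load for your co-labelling, and base any statement about single-labelled endosomes on all three groups.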